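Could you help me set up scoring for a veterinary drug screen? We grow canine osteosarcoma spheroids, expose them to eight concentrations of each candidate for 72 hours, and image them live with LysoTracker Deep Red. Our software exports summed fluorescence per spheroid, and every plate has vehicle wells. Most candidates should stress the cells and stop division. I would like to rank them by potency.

Score loss of signal. Divide each sum by the vehicle average, fit descending curves, and rank by EC50, keeping separate values if there are two steps. Deep Red accumulates in the viable rim, so its sum behaves much like ATP. Searching for stress-induced brightening would miss good candidates, because reduced growth outweighs the small gain in mean intensity. A decline alone therefore does not prove killing. This reading rests on limited work in human cells, so confirm that same-well ATP gives EC50 values within about twofold, especially for candidates affecting lysosomes.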